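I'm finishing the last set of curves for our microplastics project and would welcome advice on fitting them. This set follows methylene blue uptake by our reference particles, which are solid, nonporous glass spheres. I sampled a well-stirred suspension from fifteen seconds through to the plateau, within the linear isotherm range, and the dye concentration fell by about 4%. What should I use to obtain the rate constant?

The customary choice is q = qe[1 − exp(−kt)], whose weakness is that it exaggerates k when solute rushes into a polymer before diffusion layers have become established there. Your spheres, however, are nonporous glass. Methylene blue stays on their outer surface, so there is no inward diffusion to cause that error.

Go ahead with the customary equation, starting from zero. Estimate the final loading qe and the constant k by nonlinear regression, look over the residuals as you would for any fit, and quote both values with their uncertainties.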